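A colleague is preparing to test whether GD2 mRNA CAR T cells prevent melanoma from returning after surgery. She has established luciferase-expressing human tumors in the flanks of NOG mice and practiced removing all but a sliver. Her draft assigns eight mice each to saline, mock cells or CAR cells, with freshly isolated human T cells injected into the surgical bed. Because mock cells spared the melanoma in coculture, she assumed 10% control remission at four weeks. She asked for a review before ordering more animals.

Change the primary endpoint to tumor burden during days 2–8, and make four-week remission secondary. After near-total resection, local unexpanded human T cells can clear roughly 80–100% of subcutaneous tumors with no CAR at all, perhaps through alloreactivity or sheer local numbers. Coculture does not predict this. Transient CAR activity comes early, whereas control regression tends to begin around day 8.

The draft should be revised as follows.

1. Image after surgery and every second day through day 8. Compare the change in log bioluminescence between CAR and mock cells from the same donor.

2. Replace the 10% assumption with 85–90%. At 80% power and two-sided 5% significance, comparing remission rates p₁ and p₂ takes 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm. That is about 140 for 95% against 85%, if any advantage exists.

3. Size the arms instead as 16(σ/Δ)² + 1, where σ is the standard deviation of the log change and Δ is the difference sought.

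4. Consider about five days of expansion. It can reduce both background remission and graft-versus-host disease, which may kill responding mice.

5. Set a postoperative imaging cutoff, aiming for about 90% removal. Leaving a quarter of the tumor may let every arm progress.

6. Pilot each donor for σ, duration of CAR expression and onset of mock regression, and then lock the analysis window.

7. Keep saline and add an irrelevant CAR. The GD2 cells must separate early from both T cell controls, because beating saline does not establish CAR activity.

The pilot matters because these planning values rest on few animals and donors in one glioblastoma model. The early window is supported for two doses of expanded cells, so she must check it for melanoma, fresh cells or a single dose. The rates should not be applied to bulky tumors, systemic delivery or immunocompetent hosts.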